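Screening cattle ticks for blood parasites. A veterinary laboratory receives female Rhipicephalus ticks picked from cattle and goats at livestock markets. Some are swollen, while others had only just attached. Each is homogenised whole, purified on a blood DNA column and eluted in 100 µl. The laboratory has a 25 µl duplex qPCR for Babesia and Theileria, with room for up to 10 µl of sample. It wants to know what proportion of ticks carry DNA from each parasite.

Filling the available space with extract adds more target, but it also adds more of anything that blocks amplification. Ticks removed from hosts can carry inhibitors through a blood kit even when they look flat. The cause is unknown, so sorting by visible blood offers no assurance.

This inhibition tends to be all or nothing. Some extracts give no curve, others give a normal Cq, and the two targets in a well may behave differently. Neither a few good samples nor one amplifying target can therefore clear the assay.

Begin with 2 µl of undiluted extract per 25 µl reaction, in duplicate. That figure rests on limited work with Ixodes and bacterial targets, and laboratories do not all agree, so establish whether it suits your ticks and reagents.

1. Gather 40–50 extracts that tested negative, representing cattle, goats and every degree of feeding. Ticks that never attached are unsuitable stand-ins.
2. Spike the master mix to supply 10,000 copies of each parasite target per reaction.
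3. Test every extract at 2, 5 and 10 µl, and include a control containing the spike alone.
4. Tally missing Babesia curves and missing Theileria curves at each volume, then examine Cq values. The tally matters most, since an average Cq omits the failed wells.
5. Adopt only a volume at which neither target ever fails, reducing it further if needed. With no failures in n extracts, the upper 95% limit on the failure rate is roughly 3/n.
6. Repeat all negatives from larger volumes at the adopted volume before calculating proportions. Do not adjust the totals by the spike failure rate, since negatives overrepresent inhibited extracts.

Smaller samples can miss scarce DNA. The best possible detection probability is 1 − exp(−Nv/V), where N is the number of copies in eluate volume V and v is the total volume tested. Two 2 µl wells give about 98% for 100 copies in 100 µl. For lower loads, run more wells, or screen at 10 µl and repeat every negative at 2 µl.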